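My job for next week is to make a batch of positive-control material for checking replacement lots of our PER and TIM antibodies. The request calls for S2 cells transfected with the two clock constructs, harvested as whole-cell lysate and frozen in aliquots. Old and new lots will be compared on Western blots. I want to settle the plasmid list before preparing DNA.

The words that matter here are "whole-cell lysate". I will be pooling every compartment, so a molecule of PER left in the cytoplasm is as useful to me as one in the nucleus.

I would think harder if the request were for nuclear extract or an entry time course. PER and TIM depend on importin α1 to get in, and S2 sublines differ in how well they manage it. With slow, patchy entry, I would try the cells with and without full-length importin α1 to see whether ours benefit. These blots depend only on having enough intact antigen, so that comparison would settle nothing for me.

My effort should go into extraction and consistent loading. I will lyse in SDS buffer with protease inhibitors, shear the DNA, and freeze single-use portions. An empty-vector lysate will reveal background bands. Each antibody lot will get an identical dilution series of the same batch, imaged at the same exposure.

I will prepare PER, TIM and the control vector, and leave importin off the list.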